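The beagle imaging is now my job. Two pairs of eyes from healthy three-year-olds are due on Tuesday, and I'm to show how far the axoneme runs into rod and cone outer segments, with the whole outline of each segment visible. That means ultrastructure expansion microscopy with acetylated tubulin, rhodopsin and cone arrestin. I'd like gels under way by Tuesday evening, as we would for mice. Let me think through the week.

Tuesday evening won't work. Our mouse timing, 15 minutes in 4% paraformaldehyde, would give me wrecked, unevenly swollen outer segments in these dogs, and their outlines are half of what I'm measuring. The connecting cilia would still have normal widths, so I could easily be fooled.

On Tuesday the eyecups go into 4% for 3 hours, then into 2% for 24 hours. I mustn't touch the biopsy punch until that's over on Wednesday. The damage might come from tearing at dissection or from weakly stabilized membranes failing in the gel. That question is open, but fixing first deals with both.

After that I cut 5 mm punches, peel them off the pigment epithelium, keep them unfrozen and expand normally, denaturing for 90 minutes at 95°C. I'll still get around fourfold expansion, with visibly better rods and cones.

Some antibodies fade with long fixation, so I'll try mine on a spare punch, and explore intermediate times with another look at shape if needed. I'm moving the dissection to Wednesday.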